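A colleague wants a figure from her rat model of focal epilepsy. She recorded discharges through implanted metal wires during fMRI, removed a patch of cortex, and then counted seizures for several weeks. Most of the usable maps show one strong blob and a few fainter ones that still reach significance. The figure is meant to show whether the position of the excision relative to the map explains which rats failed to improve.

Most people would start by plotting "strongest blob removed" against "strongest blob left". But metal wires dim their surroundings, so a faint blob could be the real generator, and cutting it out might work.

I'll draw the main contrast between rats whose peak was excised and rats with all significant blobs intact, expecting failure only in the latter. Animals that lost just a fainter blob or a fringe go in side panels marked inconclusive.

I'm borrowing from scant, conflicting patient findings, so I'll check whether those excised blobs adjoin wires and whether pooling blurs the contrast.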